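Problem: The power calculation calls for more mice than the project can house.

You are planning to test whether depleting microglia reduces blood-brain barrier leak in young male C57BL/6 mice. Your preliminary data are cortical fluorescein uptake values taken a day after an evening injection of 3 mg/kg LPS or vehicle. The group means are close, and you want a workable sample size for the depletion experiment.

The telling detail is that LPS was given only once. A lone 3 mg/kg dose often leaves little leak to reduce, and halving an effect roughly quadruples the animals needed. Moving to 5 mg/kg risks deaths, and there may be no useful dose in between.

To fix this, change the induction before recalculating.

1. Confirm a 12-hour light/dark cycle, one LPS lot, and no more than two thaws per aliquot.
2. Administer 2 mg/kg intraperitoneally an hour into darkness, under red light, and repeat the identical dose the next night. Monitor weight and humane endpoints.
3. Measure serum-normalized fluorescein uptake 24 hours after the repeat. Leak should be more dependable, with deaths rare.
4. Estimate mice per group as roughly 16 × (SD/difference)², for 80% power at a two-sided 5% level. Use the new standard deviation and the smallest reduction worth detecting.

This schedule comes from one laboratory's limited experience, and outside findings conflict. Establish that a small cohort survives and exceeds time-matched vehicle controls before beginning depletion.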